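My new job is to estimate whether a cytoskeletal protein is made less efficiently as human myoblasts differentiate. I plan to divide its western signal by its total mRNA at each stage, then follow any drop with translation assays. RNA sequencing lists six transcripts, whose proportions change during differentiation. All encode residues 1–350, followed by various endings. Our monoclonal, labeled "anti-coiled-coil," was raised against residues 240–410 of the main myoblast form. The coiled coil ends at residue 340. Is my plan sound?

It isn't yet, because the ratio assumes that the blot counts the products of every transcript in the denominator. The last 60 residues of the immunogen lie in variable sequence, and the antibody could bind there despite its label. A monoclonal against fly Mmp1 misses an isoform for this kind of reason. I don't know that ours does, but if so, a switch toward the unseen form would lower my ratio with no change in translation.

First, I'll translate all six transcripts and merge those encoding identical proteins. Different names needn't mean different targets.

Second, I'll align each distinct protein with the whole of residues 240–410. I expect those containing all of it to be recognized. The others remain uncertain even if they match most of it. I can't simply restrict the denominator to the myoblast transcript, since other forms may be detected too.

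Third, I'll check which uncertain forms are expressed at any stage. My conclusion depends on those, so I'll express each separately with a FLAG tag, alongside the immunizing form and an empty vector control.

Fourth, I'll probe a single blot with the monoclonal and anti-FLAG. For a mouse supernatant, a workable starting recipe is 1:100, with rabbit anti-FLAG at 1:2000, imaged in separate fluorescence channels. A band in both channels shows recognition. A tag-only band shows an expressed protein that the monoclonal misses, and I'll confirm expression with a common-domain antibody. A lane blank in both says nothing about recognition.

Finally, I'll compare the recognized and missed sequences. Anything shared only by the recognized forms is a candidate epitope, useful as a provisional guide.

If every relevant form is detected, I'll keep the antibody and calculate the ratio. If one is missed, I'll report the clone as isoform-selective and measure protein with an antibody raised entirely within residues 1–350 before starting translation assays.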